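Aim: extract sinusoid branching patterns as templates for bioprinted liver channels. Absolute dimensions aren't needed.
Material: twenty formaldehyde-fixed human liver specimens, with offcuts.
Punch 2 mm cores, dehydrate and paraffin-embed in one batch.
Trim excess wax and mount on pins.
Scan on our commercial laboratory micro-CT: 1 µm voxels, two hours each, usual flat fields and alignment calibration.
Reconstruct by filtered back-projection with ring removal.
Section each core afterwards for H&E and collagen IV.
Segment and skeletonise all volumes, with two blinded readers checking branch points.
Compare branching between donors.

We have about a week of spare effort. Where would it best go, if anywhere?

A sinusoid is roughly 5 to 10 µm wide, so 1 µm voxels sample it adequately, and a 2 mm core fits a typical detector. What concerns me is what distinguishes its lumen from its surroundings. After embedding, the lumen contains wax and the neighbouring cells contain wax-infiltrated protein, all made of light elements.

At around 20 keV, I would put their attenuation difference at a few tenths per centimetre. Across an 8 µm channel, that changes transmission by roughly 0.02%. A laboratory source with a spot small enough for this resolution is dim, and two hours might supply a few thousand photons per pixel per projection, giving noise near 2%. Combining projections recovers a good deal, but I would still expect voxel noise several times the contrast, though results with unstained tissue in wax vary from one laboratory to another. Smoothing enough to overcome it risks merging adjacent channels. Phase fringes could help, although I cannot count on them from an unspecified commercial scanner.

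Branching is particularly unforgiving, because one false gap or bridge changes the network. Flat fields and ring removal cannot supply missing contrast, and two blinded readers would be looking at the same noise. Histology would expose the problem only after all twenty cores had been embedded, scanned and cut. Shrinkage, even of 10 to 20%, bothers me much less, since it largely preserves connections and you do not need dimensions.

Halving the noise takes four times the exposure, whereas loading the tissue with a heavy element can raise contrast many times over. That is easiest before embedding, and the offcuts let you try it without spending the cores. Phosphotungstic acid binds protein, generally survives processing, and should penetrate a 1 mm radius in a few days.

I would hold the batch and spend the week comparing stained and unstained 2 mm offcuts, embedded and scanned as planned, then matched to H&E and collagen IV sections. If unstained sinusoids prove traceable, proceed unchanged. If only stained ones are traceable through the centre, with usable histology, stain all twenty before embedding. If neither works, keep the cores for synchrotron phase-contrast imaging.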